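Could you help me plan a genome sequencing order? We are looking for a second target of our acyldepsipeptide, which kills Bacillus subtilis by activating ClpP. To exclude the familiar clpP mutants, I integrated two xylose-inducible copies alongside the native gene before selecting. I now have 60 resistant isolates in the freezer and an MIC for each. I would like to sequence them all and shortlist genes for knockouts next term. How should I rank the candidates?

Hold the order, because these may all be clpP mutants. Assembly-defective subunits can trap normal ClpP in inactive complexes, so one mutated copy can suffice. The drug also induces the native promoter, which can swamp your inserts.

Estimate each locus's share by immunoblotting parent and engineered cells, with and without xylose, each with and without drug. Provisionally assign high MICs to the strongest copy and intermediate MICs to weaker ones. Then sequence each copy and promoter separately. Order genomes only for isolates with all three intact, and expect few or none.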